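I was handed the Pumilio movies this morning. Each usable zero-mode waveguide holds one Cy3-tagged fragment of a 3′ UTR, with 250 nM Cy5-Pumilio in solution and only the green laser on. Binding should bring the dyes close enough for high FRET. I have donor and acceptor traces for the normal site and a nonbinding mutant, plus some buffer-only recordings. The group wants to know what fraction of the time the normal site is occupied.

What catches my eye is that much red-labeled protein inside metal wells. Some is likely to adsorb, and its drifting glow shows up even with green excitation alone. That raises A/(A + D) with no change in the donor, so an efficiency cutoff would exaggerate occupancy. Subtracting a constant won't remove something that drifts.

I need a score that stays small unless the donor dims, so I'll use acceptor intensity times the squared donor change, A × (D − D0)². First I'll correct background and bleed-through and cut frames where Cy3 blinks or bleaches to background. D0 will be the median of that particular RNA's upper donor plateau. Since the wells differ in brightness, each trace gets its own threshold, in the gap between near-zero scores and obvious anticorrelated events. Occupancy is the share of retained frames above it.

The approach rests on example traces from one protein–RNA system, so I want my own check. The mutant with 250 nM protein should give essentially no events. The buffer-only recordings can tell me nothing about adsorption.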